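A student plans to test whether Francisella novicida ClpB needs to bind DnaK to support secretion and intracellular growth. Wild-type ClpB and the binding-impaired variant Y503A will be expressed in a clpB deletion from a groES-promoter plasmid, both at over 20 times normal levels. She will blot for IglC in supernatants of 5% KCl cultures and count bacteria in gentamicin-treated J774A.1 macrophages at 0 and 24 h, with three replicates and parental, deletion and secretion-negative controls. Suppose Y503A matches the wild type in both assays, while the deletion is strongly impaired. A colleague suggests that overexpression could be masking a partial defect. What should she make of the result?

Let's start with what the colleague's idea requires. If secretion depends on ClpB binding DnaK, and Y503A keeps some binding, a twentyfold excess might restore enough complexes. In the simplest picture, a variant with roughly 5–10% activity could pass as normal. Matching the wild type at the same high dose doesn't exclude that, because both could be on a plateau.

Now we ask whether that dependence is likely. In disaggregation, DnaK brings ClpB to aggregates and activates it through the middle domain, where Y503 lies. Extra ClpB is a poor substitute for that targeting and activation. In Francisella type VI secretion, ClpB has a different job, dismantling contracted sheaths in place of ClpV. ClpV does that job in other bacteria by recognising the sheath directly, without DnaK. So we have a good mechanistic reason to expect Y503A to work, whereas masking needs both a DnaK requirement and enough residual binding to satisfy it in two settings.

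We might also wonder whether the assays are too blunt. A 24 h count could miss a short delay, but the strongly impaired deletion shows that both assays depend on ClpB, and the secretion-negative strain checks for IglC released by lysis. That is enough for a question about whether the interaction is needed, though not for measuring small rate differences.

We should therefore read the result as good evidence that normal DnaK binding is dispensable for secretion and intracellular growth, and expect Y503A to support both at native levels too. She should state the expression level and avoid claiming identical efficiency. If she wants to answer the colleague directly, she can heat-shock the same strains, since poor Y503A survival would show that overexpression has not rescued its DnaK-dependent function. A chromosomal Y503A allele would settle any subtle defect, but is unlikely to reverse her conclusion.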